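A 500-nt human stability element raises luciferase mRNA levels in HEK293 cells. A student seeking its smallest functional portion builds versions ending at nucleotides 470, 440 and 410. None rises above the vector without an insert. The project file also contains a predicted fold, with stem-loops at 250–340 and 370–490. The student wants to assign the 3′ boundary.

A quick reading would put the boundary near 500, possibly making the element more than 100 nt too long.

**1. Why do three inactive versions fail to show that the end is required?**

Every endpoint falls within the 370–490 stem-loop. Even if that structure is dispensable, each version keeps a piece that might mispair with the core. The three failures may therefore share one artifact, which replication would preserve. This explanation is plausible but unproven, and evidence on how often activity returns is scant. Removing the whole structure tests the possibility directly.

**2. What should be built next, and how is the boundary chosen?**

The student should end constructs just before the stem-loop, for example at 365, 358 and 350, and also before the next one, at 245, 238 and 230. Several endpoints are needed because even a cut outside a stem can fail. If the fold is doubtful, cuts every 20–25 nt are a sensible substitute.

Retained activity is (construct − no insert)/(full length − no insert), judged against a cutoff from control scatter. The shortest reproducibly active version sets the provisional boundary, preferably with active neighbors. Should the version ending at 350 work, everything beyond it is dispensable in this context despite the longer failures. Trimming stops when deeper cuts, including loss of the next whole domain, stay inactive. If nothing recovers, the original boundary stands.

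**3. What remains once that boundary is known?**

The student maps the 5′ side and combines both trims, because the ends may be redundant. Inhibiting the relevant decay pathway should increase unprotected RNA without increasing core-protected RNA. Internal mutagenesis follows, comparing deletions with equal-length scrambles and with length restored at either end. Rescue implicates length or spacing. Finally, both core and full element are tested at another position, where flanking sequence may be needed.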